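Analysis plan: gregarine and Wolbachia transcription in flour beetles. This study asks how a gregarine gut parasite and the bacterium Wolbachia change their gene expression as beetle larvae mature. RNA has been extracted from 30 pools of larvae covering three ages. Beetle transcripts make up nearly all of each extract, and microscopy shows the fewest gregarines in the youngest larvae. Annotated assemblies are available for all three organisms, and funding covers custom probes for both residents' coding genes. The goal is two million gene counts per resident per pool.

Library allocation. Each extract will be divided before library construction. The gregarine will be captured from poly(A)-selected material and Wolbachia from total RNA. A single library would be simpler, but capture alone may leave a eukaryote's reads laden with multimapping rRNA, even while bacterial reads are roughly 90% coding. We anticipate that 20-30% of gregarine-mapped reads would be usable without selection, against about half with it, and that the youngest larvae would be affected most. A shared total RNA library is reserved for pools too small to divide. Gregarine transcripts without poly(A) tails fall outside the scope of the selected libraries.

Probes and counting. One annotation release will govern both probe design and quantification, because untargeted genes are poorly recovered. Probes matching rRNA from the beetle or either resident will be rejected, and coding models overlapping rRNA will not be counted. Since the carryover mechanism is unknown, this filtering will not substitute for selection.

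Depth. Required reads equal the count goal / (target-mapped fraction × coding fraction), increased to cover duplicates. Provisional coding fractions are 0.9 for Wolbachia, 0.45-0.55 for the selected gregarine libraries and 0.2-0.3 for the gregarine in shared libraries. The lower bounds apply to the youngest pools. An assumed mapped fraction of 0.4 gives 2 million / (0.4 × 0.45), or about 11 million reads, with selection. Without it, the requirement is 25 million, doubling if the mapped fraction also halves.

Pilot. Support for these values is limited and findings from different laboratories disagree, so we will verify them in the pool with the lowest burden. Reads will be aligned to a combined three-organism reference. We will report target-mapped, coding, multimapping and rRNA fractions before removing any multimappers, as removal would conceal repeated ribosomal loci. Depth will then be recalculated, and any unselected library dominated by rRNA will be considered for rebuilding with selection.

Completeness. Final reads will be subsampled at increasing depths. Where gene detection is still climbing, undetected genes will be reported as unresolved in comparisons between ages.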